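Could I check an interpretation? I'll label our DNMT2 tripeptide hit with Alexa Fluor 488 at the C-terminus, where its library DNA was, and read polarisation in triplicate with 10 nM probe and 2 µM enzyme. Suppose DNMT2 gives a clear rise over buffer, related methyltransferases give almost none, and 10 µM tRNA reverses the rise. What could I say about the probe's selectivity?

A probe molecule in buffer tumbles quickly compared with the dye's roughly 4 ns lifetime, so its emission is largely depolarised. Once DNMT2 is added, it meets a 200-fold excess of enzyme and binds and leaves repeatedly, probably reaching equilibrium within minutes. No wash or separation follows, so it is read in that same state. The time it spends bound depends on affinity, and would be about half for a dissociation constant of 2 µM.

One concern is that the negatively charged dye could be drawn to a basic patch on the enzyme, from which tRNA would also displace it. To explain the result, however, that attraction would need to reach micromolar affinity on DNMT2 while sparing related enzymes that generally have basic nucleic acid binding surfaces too. General stickiness is therefore unlikely. The dye also sits where the peptide already tolerated a much larger DNA tag, and any contribution it makes is still a property of the probe.

Conversely, the probe might bind a relative while its dye keeps swinging freely, hiding the interaction. On a tripeptide with a short linker, such motion is more likely to shrink the rise than erase it, particularly across several proteins. When tRNA arrives at fivefold excess over DNMT2, the probe returns to fast tumbling, which supports reversible binding and argues against trapping in aggregates.

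The probe can reasonably be described as binding DNMT2 selectively over the methyltransferases tested, under these conditions and assuming they are properly folded. As a rough guide, less than 10% binding at 2 µM implies a dissociation constant above about 20 µM, although a fold selectivity needs enzyme titrations. Binding can also be called tRNA-displaceable, which fits either an overlapping site or an allosteric one. The claim applies to the labelled probe and to binding, with inhibition being a separate measurement.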